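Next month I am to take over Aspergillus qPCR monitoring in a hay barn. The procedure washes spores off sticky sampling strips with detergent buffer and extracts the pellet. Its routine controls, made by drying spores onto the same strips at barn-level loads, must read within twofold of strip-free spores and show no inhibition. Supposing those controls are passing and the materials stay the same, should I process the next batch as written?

Washing makes me pause, because soaking spores off PCR film with acetone or ethanol and extracting the dried residue can wipe out the signal, for unknown reasons. With an unchecked procedure I would bead-beat the film, which limited data show can rival film-free extraction. I would also spike-test any different adhesive, even one that stayed intact, since beating does not suit them all.

Here, though, the wash already passes recovery and inhibition checks on our own strips at realistic loads. Such a loss would show in those controls. I will keep the procedure and run the batch as written.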